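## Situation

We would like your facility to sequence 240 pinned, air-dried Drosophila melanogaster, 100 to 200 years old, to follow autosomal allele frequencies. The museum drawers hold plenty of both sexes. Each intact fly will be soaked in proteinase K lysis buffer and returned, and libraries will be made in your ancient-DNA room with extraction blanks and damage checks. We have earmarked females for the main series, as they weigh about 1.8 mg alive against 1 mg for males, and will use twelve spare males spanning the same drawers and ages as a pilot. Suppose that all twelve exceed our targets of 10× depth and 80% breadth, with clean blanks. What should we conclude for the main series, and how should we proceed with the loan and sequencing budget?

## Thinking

Twelve successes out of twelve, across the relevant drawers and ages, would show that the method works well on males. Clean blanks argue against laboratory contamination, and the planned damage checks address authenticity. Luck is a limited concern, since the result supports a success rate above roughly 78% with 95% confidence.

Extending this to the main series assumes that females, being heavier, must yield at least as much usable DNA. No female has been tested, and live weight is a doubtful guide to what leaves an intact fly after a century. As a matter of fly biology, much of the extra mass is ovary, yolk and water, and mature eggs carry very little nuclear DNA for their size. A larger, wetter abdomen should also dry more slowly on the pin, giving nucleases and gut microbes longer to act. Females could therefore yield shorter fragments and a smaller endogenous fraction, in which case the pilot tested the easier sex. Some laboratories find poorer recovery from larger specimens, while others do not.

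In their favour, females have more cells, including polyploid ovarian cells, and may perform perfectly well. However, their starting advantage is perhaps twofold, whereas decay can change recovery by far more, and soaking may not reach all the extra tissue. Poorer female performance is only a risk, but the pilot cannot be treated as a lower bound.

A female pilot could settle the matter, so the question is whether females are needed at all. The target is autosomal frequencies, and both sexes carry two copies of each autosome. The male's single X costs nothing for that aim, and males are plentiful. Testing females would spend specimens and time on an uncertainty that can simply be avoided.

The pilot therefore justifies good confidence in a male series and leaves females unvalidated. The loan should be rewritten for 240 males across the same drawers and ages, counting the pilot flies where they fit the sampling design. Sequencing should be budgeted from the reads those twelve needed to reach 10× unique autosomal depth, with a reserve of about a fifth for weak or replacement libraries.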